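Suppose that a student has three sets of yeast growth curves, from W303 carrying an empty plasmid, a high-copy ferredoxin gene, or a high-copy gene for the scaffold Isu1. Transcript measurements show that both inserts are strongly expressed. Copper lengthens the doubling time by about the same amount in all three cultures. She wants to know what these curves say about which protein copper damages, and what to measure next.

Consider a simple model in which growth follows the scarcest capacity:

g = min(sC, L).

Here C is the growth rate the candidate's activity could support, s is the fraction surviving copper, and L is the limit set by everything else under that exposure. Raising activity f-fold gives

Δg = min(fsC, L) − min(sC, L).

If sC ≥ L, then Δg is zero even when the protein is damaged. Her curves therefore exclude neither candidate. A mild host defect that brings sC below L makes a gain possible. This fits ferredoxin protecting Hap1-defective BY4741 but not Hap1-proficient cells, although the mechanism is unproven and the evidence covers only ferredoxin with copper. Running both hosts checks the pattern.

The procedure follows from these terms.

1. To reduce the reserve, move to BY4741. Express candidates from pCM190 without doxycycline, alongside empty vector.
2. The model assumes extra protein is harmless, so retain antioxidant defenses. Without methionine sulfoxide reductases the gain vanishes, and without SOD2 it becomes negative.
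3. To avoid shifting the bottleneck, use supplemented yeast nitrogen base with 2% glucose.
4. To lower s without halting growth, titrate copper nitrate on the control, trying 0.6–1.1 mM.
5. Start exponential cells at OD600 0.1 and 30°C, with and without copper, in at least three independent runs. Calculate g = ln(2)/doubling time, Δg against empty vector, and Δg divided by fold overexpression from qRT-PCR.
6. Restore HAP1 and repeat. A true target may return to Δg = 0, so keep it.
7. Lower C directly with a weakened allele, using barely inhibitory copper. This can push sC below L even in W303.
8. Neighbors can raise C too, so test damage itself. Load cells with iron-55, wash, incubate with or without copper, and compare counts per recovered immunoprecipitated protein.
9. Verify that overexpression revives a downstream essential function, such as Rli1-dependent export of ribosomal subunits.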